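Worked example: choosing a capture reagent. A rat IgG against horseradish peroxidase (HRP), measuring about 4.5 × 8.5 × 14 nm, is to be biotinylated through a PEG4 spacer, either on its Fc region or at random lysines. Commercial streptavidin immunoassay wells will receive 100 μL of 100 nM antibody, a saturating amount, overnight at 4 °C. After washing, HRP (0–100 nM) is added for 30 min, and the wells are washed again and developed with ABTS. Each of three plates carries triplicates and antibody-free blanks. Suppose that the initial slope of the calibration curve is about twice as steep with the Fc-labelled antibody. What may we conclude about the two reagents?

Let's start by counting what fits in a well. We add 10 pmol of antibody to roughly 1 cm² of surface. Lying flat, each molecule covers about 120 nm², and standing up about 40 nm², so the geometric limits are roughly 1.4 and 4 pmol, with real loading probably lower. Both reagents are in excess, but they needn't load equally. A twofold gain could come from tighter packing, more accessible binding sites, or both. That limits our explanation, although either would be a real advantage in a capture reagent.

Next we ask whether HRP supply sets the slope. At 1 nM, assuming 100 µL, we have 0.1 pmol of HRP against something like 1 pmol of sites. In 30 minutes it diffuses roughly 0.4 mm, so without shaking only about a third of it can reach the surface. If both coatings caught everything that arrived, their slopes would be equal. Transport can therefore shrink a difference, but it won't create the one we see. It does mean that we can't read the slope ratio as a ratio of affinities or site numbers.

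Finally, we check the colour reaction. Capturing 0.01 pmol of HRP, with a few hundred turnovers per second, gives roughly 2 nmol of product in ten minutes, against typically 100 nmol or more of ABTS. The low end has ample substrate. The top could go off scale within minutes, but we are using the initial slope, and saturation would again tend to hide the advantage.

We may conclude that the Fc-labelled antibody gives about twice the calibration sensitivity under these conditions and is the better capture reagent for this assay. If blank noise is similar, its detection limit should be roughly half as high. Attributing the gain specifically to better binding per antibody would require measuring how much antibody each well holds.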